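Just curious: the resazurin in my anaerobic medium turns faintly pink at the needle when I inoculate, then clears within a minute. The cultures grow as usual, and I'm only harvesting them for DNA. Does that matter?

No, that's normal, and it won't affect your DNA. A trace of oxygen comes in with the needle or inoculum and oxidises the indicator locally to its pink form, resorufin. The medium then reduces it back to colourless. Clearing within a minute shows that there is reducing capacity to spare, and normal growth confirms that the cells don't mind.

Carry on as you are. If you'd like to lose the pink flash, flush the syringe and needle two or three times with sterile oxygen-free gas before drawing up the inoculum, since the air in the hub is the usual source.

It would only deserve attention if a whole bottle turned pink and stayed that way, or was already pink before inoculation. That usually means a leaking stopper or spent reducing agent, and it's easiest to use another bottle.

You can also harvest on the open bench, because the cells don't need to survive. Just spin them down promptly and extract or freeze the pellet, as some anaerobes lyse once they're stressed.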